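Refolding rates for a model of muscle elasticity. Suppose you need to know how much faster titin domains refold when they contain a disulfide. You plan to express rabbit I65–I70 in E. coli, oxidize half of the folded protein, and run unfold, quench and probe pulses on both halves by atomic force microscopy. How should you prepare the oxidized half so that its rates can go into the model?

Incubate the affinity-purified protein overnight at room temperature with 1 mM CuCl₂ and 0.3% hydrogen peroxide, leaving out reductants and EDTA. The buried cysteines in this fragment form few disulfides with peroxide alone, even over three days, so both sets of rates would largely describe reduced domains.

Remove the reagents by size exclusion, then check intact mass and aggregation, since the mixture can damage protein. Expect most domains, but not all, to gain a bond. Fit the oxidized refolding rate from the shortened unfolding steps only, and give that rate to the model.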